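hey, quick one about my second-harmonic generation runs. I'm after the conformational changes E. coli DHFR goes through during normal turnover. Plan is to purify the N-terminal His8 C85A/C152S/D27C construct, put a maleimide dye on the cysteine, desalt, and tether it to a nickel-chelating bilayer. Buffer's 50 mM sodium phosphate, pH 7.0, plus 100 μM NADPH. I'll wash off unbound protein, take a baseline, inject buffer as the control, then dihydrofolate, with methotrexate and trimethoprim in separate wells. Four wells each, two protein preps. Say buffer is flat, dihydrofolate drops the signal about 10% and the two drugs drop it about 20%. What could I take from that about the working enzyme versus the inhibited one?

Very little about the working enzyme, unfortunately, because D27C removes a key catalytic residue. The tag and C85A/C152S are generally well tolerated, but Asp27 positions dihydrofolate and promotes its protonation. Replacing it should severely slow turnover at pH 7, and you're also attaching a bulky dye in that pocket. Both drugs normally form a salt bridge with Asp27, so their binding will change too.

Your 10% and 20% drops could reflect different occupancies or local dye displacement in a damaged site. I'd restore Asp27, move the cysteine to a surface position away from both ligand sites, and check the labelled protein's NADPH oxidation at 340 nm against wild type before repeating.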